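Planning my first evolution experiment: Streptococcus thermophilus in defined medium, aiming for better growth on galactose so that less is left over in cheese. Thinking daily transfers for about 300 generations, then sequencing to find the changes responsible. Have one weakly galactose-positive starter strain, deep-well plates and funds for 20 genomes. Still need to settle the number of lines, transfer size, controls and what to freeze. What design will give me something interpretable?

I'd run eight galactose lines and four lactose controls, transferring 1:100 daily. At 6.6 generations per transfer, that takes about 45 days.

1. Pilot growth in 1% galactose. If cultures can't regrow a hundredfold daily, use 48 hours or 1:20 (70 transfers). Add 0.05 to 0.1% lactose only if they still wash out.
2. Found each line from a separate colony of one purified ancestor. Lactose controls reveal general adaptation to the medium.
3. Grow 1 mL cultures, sealed and static, at 42 °C, with blanks between lines. Record OD at each transfer and streak weekly for purity.
4. Freeze the ancestor, then whole populations weekly, in 20% glycerol at -80 °C. Refrigerate yesterday's plate as a backup.
5. Compare endpoint clones with the ancestor after identical precultures.
6. Sequence the ancestor, one clone from each of the 12 lines, and second clones from seven galactose lines. Prioritise genes or promoters hit repeatedly only on galactose, watching galR and the galK promoter, then reconstruct the best candidates in the ancestor.

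Measure residual galactose in milk by generation 100 and before choosing clones. S. thermophilus exports galactose in exchange for lactose, so better galactose growers may still leave it behind. If so, continue selection with limiting lactose plus galactose.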